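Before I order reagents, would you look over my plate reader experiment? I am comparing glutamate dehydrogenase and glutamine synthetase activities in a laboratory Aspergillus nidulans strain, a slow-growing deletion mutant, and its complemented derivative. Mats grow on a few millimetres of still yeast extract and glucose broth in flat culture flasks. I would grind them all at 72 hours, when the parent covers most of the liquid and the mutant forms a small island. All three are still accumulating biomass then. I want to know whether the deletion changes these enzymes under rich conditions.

The biggest improvement is to replace the 72-hour endpoint with a measured level of free amino acids in each flask. Both enzymes respond to nitrogen supply, and the parent may have emptied its medium while the mutant still has plenty. Complementation would not expose this, because restoring growth also restores consumption. Nor would weighing mats or testing glucose, since growth can continue and sugar can linger once amino acids are gone.

First, fill all flasks to the same depth from a single preparation, and store some sterile broth as your baseline.

Second, do a practice run with each strain, taking broth at several points between about 10% and 80% coverage. For your flasks, use photographs to divide mat area by liquid area. Do not skip the small mats. Oomycetes in shallow broth can use half the supply while covering only a fifth of it, although your fungus may follow a different schedule.

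Third, filter each sample and precipitate its protein. Measure amino acids and ammonium with an analyzer, or read a ninhydrin assay at 570 nm against glycine. Ninhydrin also responds to ammonium and peptides, so check some yeast extract samples on the analyzer. The fraction left equals the sample concentration divided by the baseline concentration. If another nutrient disappears sooner, track that one.

Fourth, assign each strain a collection point with about half or more remaining. Set up extra flasks so that you can combine small mats for enough protein.

Fifth, freeze and assay liquid from every flask you collect, as inoculum vigor shifts the timing. Reject cultures outside limits written down in advance. I would use 40–70% remaining, but that choice is untested, so include some earlier mats to see whether activities are already shifting.

Finally, verify that accepted flasks have similar residual concentrations across all three strains, and present those concentrations with the activities.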